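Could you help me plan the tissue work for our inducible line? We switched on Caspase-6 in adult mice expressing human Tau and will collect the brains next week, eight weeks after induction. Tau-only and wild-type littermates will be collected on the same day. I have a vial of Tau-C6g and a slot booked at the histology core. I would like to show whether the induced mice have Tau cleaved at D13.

Most people would embed the brains and stain sections, and they would probably see labelled neurons. Unfortunately, Tau-C6g also labels paraffin sections of wild-type brain, which has no epitope for it. The unknown target could account for the whole signal, however clean your no-primary slide is. Freeze tissue for a denaturing western blot instead.

1. Homogenize tissue from all three genotypes in RIPA buffer with protease and phosphatase inhibitors.
2. Prepare the standard that makes the blot interpretable. Incubate about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, and keep undigested controls.
3. Test whether the antibody can see brain-derived product. Heat Tau-only lysate at 95°C for five minutes and spin it, removing endogenous caspases while Tau stays soluble. Acetone-precipitate the supernatant, resuspend it in caspase buffer, and digest 100 µg as above, reserving some undigested.
4. Separate the controls and about 20 µg of each lysate by SDS-PAGE, then transfer.
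5. Apply Tau-C6g overnight at 4°C, diluted to detect digested but not intact recombinant Tau. Use a light-chain-specific secondary, since mouse immunoglobulin heavy chains run near Tau.
6. Probe parallel membranes for total Tau and with Tau12, whose epitope spans residues 9–18. Losing Tau12 signal while retaining total Tau supports N-terminal cleavage in the digests.
7. Call a mouse positive if it has a Tau-sized Tau-C6g band that wild-type brain and undigested recombinant Tau lack. Credit Caspase-6 only if the band is stronger than in Tau-only littermates.

Be prepared for blank sample lanes, and report them as inconclusive, particularly if the brain digest is also blank. Tau-C6g can miss cleaved brain Tau even when the standard works, and the blot is unproven for cleavage in vivo.

The staining evidence is limited to one protocol. Other conditions might serve, provided wild-type tissue is blank and preadsorption with cleaved Tau removes the signal.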